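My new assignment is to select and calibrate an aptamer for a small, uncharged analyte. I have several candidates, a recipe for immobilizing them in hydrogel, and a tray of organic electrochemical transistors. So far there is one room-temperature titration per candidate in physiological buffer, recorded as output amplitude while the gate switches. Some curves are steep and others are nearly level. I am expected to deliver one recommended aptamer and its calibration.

Ordinarily I would keep the steepest curve, but a single temperature could make me discard a good aptamer or calibrate one backward. The signal can fade out or change sign with temperature while binding remains. The likely cause is a shift in the unbound conformations. If the binding shape already dominates, little moves. Otherwise, binding compacts or extends the layer, changing its capacitance, C ≈ εA/t, for permittivity ε, area A and thickness t. That evidently lets neutral analytes register with only 10 µM aptamer in physiological salt, so a small Donnan potential estimate will not put me off.

1. I will make at least three gels per candidate and nonspecific DNA controls, matching loading and buffer.
2. I will control the gel itself at 18, 21, 25, 30, 35 and 37 °C. This matters most. If time is short, I will use 21, 25 and 35 °C plus the operating temperature.
3. At each setting, I will repeat blanks until they are steady, then add rising concentrations with 15-minute incubations.
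4. I will record the on–off amplitude ΔV and subtract that temperature's blank, keeping the sign of R = ΔV − ΔV₀.
5. Where R clearly beats the controls, I will fit R = Rmax·c/(KD + c), using free concentration c. KD is only apparent, because immobilization may weaken candidates unequally.
6. I will assign polarity at each temperature, sample more closely around nulls or reversals, and choose a strong responder with one sign across the operating range. Failing that, I will thermostat away from the null.

Transfer curve shifts should agree with the amplitudes, and non-faradaic impedance should show the capacitance change flipping when the signal does. At a null, calorimetry will tell me whether binding survives. A near-zero ΔCp = dΔH/dT would suggest little refolding, which I can cross-check by circular dichroism with and without ligand.

This picture rests on two cortisol aptamers on one platform, with thickness inferred, so I must find my own temperatures and signs.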